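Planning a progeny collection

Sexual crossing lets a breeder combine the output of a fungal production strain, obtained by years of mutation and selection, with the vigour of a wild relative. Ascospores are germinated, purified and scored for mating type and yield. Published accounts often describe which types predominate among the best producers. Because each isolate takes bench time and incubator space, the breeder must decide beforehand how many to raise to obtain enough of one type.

Simply doubling the target can produce far too few useful strains. Meiosis divides alleles equally, but a collection contains only spores that germinate and survive purification. Translocations and harmful mutations in a production strain can deplete linked alleles, and random picking does not reverse the loss. Accounts of the best producers also mislead, because a type that rises from a quarter overall to a third among them is enriched but still a minority.

Estimate the wanted fraction, p, from 50–100 unselected viable progeny of the actual parents, picking every germling on each plate used. To obtain k wanted strains, expect to type k/p isolates. For about 95% assurance, use the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. Recalculate at the lower confidence limit of p for a cautious budget, then divide by the establishment rate.

If a pilot is impossible, assume a pessimistic fraction and freeze spare spores. Skew in one cross does not predict another, so check the final count. For wild parents with matching karyotypes, one half remains a reasonable default.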